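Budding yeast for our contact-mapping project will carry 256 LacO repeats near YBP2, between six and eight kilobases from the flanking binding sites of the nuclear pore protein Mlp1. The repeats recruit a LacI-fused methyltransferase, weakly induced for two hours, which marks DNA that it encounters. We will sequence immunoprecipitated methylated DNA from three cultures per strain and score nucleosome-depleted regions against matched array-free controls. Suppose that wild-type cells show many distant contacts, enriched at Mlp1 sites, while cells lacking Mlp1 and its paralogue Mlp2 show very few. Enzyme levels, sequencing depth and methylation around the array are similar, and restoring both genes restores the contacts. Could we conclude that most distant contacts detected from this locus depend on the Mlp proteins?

Fewer distant marks could mean fewer encounters, or simply a poorer ability to record them. Could the double mutant just be worse at methylating DNA? Enzyme levels are similar, and so is methylation around the array, which shows that the fusion is both recruited and active. Comparable sequencing depth and three cultures per strain also make a drop from many contacts to very few hard to attribute to sampling.

Might free enzyme be marking Mlp1 sites merely because they are accessible? Nucleosome-depleted DNA is an easier target, but it is just as exposed in the matched array-free controls. Signal above those controls therefore requires the array. For lost accessibility to explain the mutant result, most of these scattered regions would have to close while those near the array stayed open. Yeast nucleosome-depleted regions are maintained chiefly by DNA sequence, general regulatory factors and remodellers, so that seems unlikely.

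Does the array itself undermine the comparison? A block of 256 repeats bound by LacI can affect local chromatin, but induction is weak and brief, and the insertion lies kilobases from the flanking Mlp1 sites, leaving them intact. The same array is present in wild-type, mutant and restored cells, so its presence alone cannot explain their differences. The claim also concerns contacts detected from this locus, which is exactly what is measured.

Could something else about the mutant be responsible? An unrelated mutation or a shortened array would remain after both genes were restored, yet the contacts return. Losing the Mlp proteins does affect RNA export and other nuclear processes, so they might act through intermediate steps. That would still be dependence, however, and the proposed wording claims neither direct bridging nor a separate requirement for each paralogue.

Yes, given those results, I would conclude with good confidence that most distant contacts detected from this locus depend on the Mlp proteins.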